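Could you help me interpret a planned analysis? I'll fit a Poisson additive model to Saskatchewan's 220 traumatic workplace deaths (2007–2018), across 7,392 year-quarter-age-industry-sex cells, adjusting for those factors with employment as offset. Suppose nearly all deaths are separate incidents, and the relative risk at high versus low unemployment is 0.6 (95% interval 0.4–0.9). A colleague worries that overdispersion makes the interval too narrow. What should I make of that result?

Overdispersion arises when deaths cluster in incidents or when rates vary in ways the model misses. Nearly all your deaths are separate events, which removes the first source. The second has little room to act, because the extra variance shrinks with the expected count, and you average only 0.03 deaths per cell.

For your interval to reach 1, the variance would need to be roughly 1.6 times what the model assumes. Even at the level of whole quarters, where unemployment varies and you have about 4.6 deaths each, that would take unexplained swings of roughly 35% in the underlying provincial rate, on top of chance, season and trend. That is a lot for unrelated accidents, so overdispersion is unlikely to change your conclusion.

Take the interval as it stands. The adjusted death rate per worker is about 40% lower at high than at low unemployment, and the data are compatible with a rate about 10% to 60% lower.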